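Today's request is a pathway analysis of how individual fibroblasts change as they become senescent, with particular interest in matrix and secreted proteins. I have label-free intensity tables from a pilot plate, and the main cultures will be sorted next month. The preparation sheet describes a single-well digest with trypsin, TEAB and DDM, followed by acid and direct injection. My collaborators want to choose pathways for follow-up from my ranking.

My ranking depends on which proteins get detected, and many secreted proteins are rich in disulfides. Nothing on this sheet opens those bonds. I'll count cysteine-containing precursors in the pilot, searching with cysteine unmodified. If there are hardly any, statistics won't restore them, and the preparation needs changing.

My request will be for DTT in freshly made mix, initially at 1 mM, and no alkylating agent. It works during the digest, so nobody pipettes anything extra. Prompt acidification to around pH 2 and a cold plate then hold the thiols in their free form until injection. I'll also suggest 1.5 ng/µL Lys-C with 3 ng/µL trypsin for more complete digestion, and note that 0.01% DDM should do. On my side, fixed carbamidomethylation stays off.

I can hope for 5–10% more proteins and about twice that gain in precursors, but this hasn't held in every laboratory. Before the main sort, we should titrate DTT from zero to 2 mM in randomized runs without transferred identifications. Senescent cells are larger, so matching size across doses matters.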